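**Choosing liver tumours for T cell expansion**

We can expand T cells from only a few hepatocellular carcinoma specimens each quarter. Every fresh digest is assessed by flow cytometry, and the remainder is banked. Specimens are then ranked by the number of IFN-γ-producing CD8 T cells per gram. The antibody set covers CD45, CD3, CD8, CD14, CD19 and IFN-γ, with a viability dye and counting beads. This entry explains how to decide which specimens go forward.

1. Keep CD14 in a separate channel. Strong cytokine producers can acquire it, apparently from myeloid cells, so dumping it penalises tumours unequally and can reorder the ranking.
2. Gate live, strictly single CD45-positive, CD19-negative, CD3-positive, CD8-positive lymphocytes, because this already excludes monocytes.
3. Record their CD14-positive fraction before culture, against a fluorescence-minus-one control. Other laboratories' estimates conflict, so we need our own.
4. Rank by total CD8 cells per gram multiplied by their IFN-γ-positive proportion. Include CD14-positive cells in both terms, because omitting them lowers both.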